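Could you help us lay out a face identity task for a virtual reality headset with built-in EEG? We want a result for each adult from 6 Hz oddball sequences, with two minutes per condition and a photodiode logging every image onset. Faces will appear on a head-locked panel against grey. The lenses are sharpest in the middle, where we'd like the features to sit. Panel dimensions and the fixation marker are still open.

Rendering delay is what most people ask about with headsets, but your photodiode will give you the true onsets. I would think harder about gathering everything into the best part of the field. That invites miniaturising the image, and the benefit of central placement can be outweighed by weaker discrimination, possibly because tiny differences are hard to read in a fraction of a second.

On a monitor, faces reduced to 3° yield a significant identity response at all of five fixation positions in only about one adult in seven, with no clear sign that position ceases to matter. I'd suspect the same in a headset, where limited pixels per degree could add to the loss. You might wrongly blame your participants or the built-in electrodes.

Start with the face itself, excluding the panel's margin, at least 6.7° tall, and provisionally put the marker just below the nasion. That height marks the plateau on monitors, but your optics may need more. Record some volunteers at 6.7°, 8.5° and 12°, and take the smallest height at which individual detection has stopped rising. Judge this by the summed identity harmonics, requiring z > 1.64, because the 6 Hz base response can remain significant even when faces are far too small.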